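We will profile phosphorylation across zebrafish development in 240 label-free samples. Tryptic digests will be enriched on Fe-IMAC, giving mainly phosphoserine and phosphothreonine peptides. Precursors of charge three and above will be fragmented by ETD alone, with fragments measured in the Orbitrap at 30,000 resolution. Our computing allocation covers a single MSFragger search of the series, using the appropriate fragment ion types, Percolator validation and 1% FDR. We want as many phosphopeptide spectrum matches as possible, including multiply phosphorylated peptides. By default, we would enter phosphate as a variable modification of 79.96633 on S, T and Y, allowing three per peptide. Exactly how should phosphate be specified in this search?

The search scores a precursor mass and a set of fragment masses, so the right specification depends on whether the phosphate is still attached when the fragments reach the Orbitrap.

Under collisional activation, phosphoserine and phosphothreonine readily lose phosphoric acid. Fragments then go missing from their expected positions, and a labile or mass-offset search can recover matches. You are using ETD alone, however, which cleaves the backbone N–Cα bond while largely preserving phosphate. With no supplemental activation, your c and z ions should carry the full 79.96633 for each modified residue they contain, exactly as a variable modification predicts. Searching for stripped or neutral-loss fragments would mostly add opportunities for random matches. A single mass offset would also describe multiply phosphorylated peptides poorly, because their fragment ladders step up separately at each site.

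Expected fragments can also be absent because electron transfer occurred without dissociation, especially for precursors of low charge density. Selecting charge three and above reduces this, and no modification setting can recover ions that never formed. As for false signals, sulfation is only about 9.5 mDa lighter than phosphorylation, but it should be rare in this material. Positional isomers share a precursor mass and many fragments, which affects site localisation far more than the number of matches.

That leaves the size of the search space. Dropping tyrosine would shrink it modestly, but would lose or misassign real phosphotyrosine peptides. Allowing four or more phosphates would multiply the candidates for a small population that ionises poorly at the charges you select. Three covers the great majority of a typical Fe-IMAC enrichment.

There is little risk that your default leaves an appreciable number of matches behind. Specify phosphate as a variable modification of 79.96633 on S, T and Y, up to three per peptide, in an ordinary closed search with labile mode off and no phosphate mass offsets or neutral losses.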